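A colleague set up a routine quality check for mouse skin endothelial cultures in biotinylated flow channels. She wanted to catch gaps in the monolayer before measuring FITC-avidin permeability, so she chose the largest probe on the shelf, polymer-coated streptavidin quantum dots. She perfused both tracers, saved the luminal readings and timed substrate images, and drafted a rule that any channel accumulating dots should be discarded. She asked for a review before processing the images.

The rule should be dropped, because it would probably discard good cultures. It assumes that dots and avidin use the same openings. These dots appear to cross through the cells themselves, so their diameter says little about junctional gaps. An intact monolayer can show an apparent dot permeability around fourfold higher than that of albumin-sized avidin.

Her images are still useful. Provided fluorescence is linear and the coating is far from saturation, she can calculate P = (dI/dt)(V/A)/I₀ from the substrate slope and the luminal signal of the same segment. V/A is ab/[2(a+b)] for channel width a and height b. She should then lay the deposits over cell outlines. A haze across cell bodies that spares nuclei suggests transcellular passage, whereas lines and corner spots point to junctions. Removing the cells will show whether the dots really reached the substrate.

For the quality check, she should pair avidin with 300 kDa phycoerythrin-NeutrAvidin, which shares its route and should cross more slowly. The fourfold figure has support from just one cell type and dot formulation, so she needs her own baseline for these mouse cells.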